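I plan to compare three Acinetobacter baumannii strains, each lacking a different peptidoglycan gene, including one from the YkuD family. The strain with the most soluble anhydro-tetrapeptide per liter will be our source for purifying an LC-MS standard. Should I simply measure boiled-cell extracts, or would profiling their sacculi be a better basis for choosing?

This resembles a risky inference, because a pool of breakdown products can change through either its source or its later processing. Anhydro-tetrapeptide rises when a periplasmic L,D-transpeptidase stops making tripeptide stems in the wall, and also when a cytoplasmic L,D-carboxypeptidase stops trimming imported fragments. That misleads anyone who uses the peak to name the missing enzyme.

You, however, want the compound for a standard. Your strains may well accumulate it for different reasons, but the molecule is identical by either route.

Measure the extracts. Grow and boil the three strains as you would for the preparation, compare anhydro-tetrapeptide per liter of culture, and scale up the best producer.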